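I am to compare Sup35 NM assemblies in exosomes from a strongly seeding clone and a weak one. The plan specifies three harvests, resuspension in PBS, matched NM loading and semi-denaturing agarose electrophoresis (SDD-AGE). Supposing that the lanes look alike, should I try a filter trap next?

Both methods favour the same subset of the material, and two checks with a shared blind spot will overlook the same things. I recall that antithrombin recognises only certain 3-O-sulfated sugar motifs, so its binding can vanish while most of that modification persists. My gel favours SDS-resistant polymers, and the filter favours large aggregates. I would undercount small assemblies twice, and might wrongly abandon size as an explanation.

Small oligomers can differ markedly between exosomes with similar SDD-AGE lanes, so cross-linking comes next. I'll give unlysed vesicles 0.005% glutaraldehyde for 15 minutes at 37°C, quench with Tris, then denature for SDS-PAGE and blotting. I also need exosomes carrying only soluble NM. Their lysate won't suffice as a control, because the vesicles can smear when it doesn't.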